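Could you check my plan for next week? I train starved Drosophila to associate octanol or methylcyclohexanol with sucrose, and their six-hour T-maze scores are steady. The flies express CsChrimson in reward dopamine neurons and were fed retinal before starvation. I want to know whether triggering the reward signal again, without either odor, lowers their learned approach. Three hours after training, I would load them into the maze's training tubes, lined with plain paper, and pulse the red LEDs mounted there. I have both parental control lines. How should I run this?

Go ahead in the maze tubes. The container matters when the second reward is real sucrose. Sugar weakens learned approach in housing-type agar vials but can leave it intact in the maze. You are activating the dopamine neurons directly, and memory loss produced that way does not have this context requirement.

1. Keep the flies on 1% agar before and after training, at about 23°C and 60% humidity. Shield them from light to avoid unintended activation.
2. Train the experimental genotype and both parental controls reciprocally, rewarding octanol in one set and methylcyclohexanol in the other. This cancels innate odor bias.
3. Divide each genotype into illuminated and unilluminated groups. The parental lines will reveal effects of light or LED heat alone.
4. At three hours, load the flies into clean training tubes with no odor. Use a pulse schedule that can substitute for sugar during training with your driver. Hold the unilluminated groups in the tubes equally long, and alternate the order between runs.
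5. Return all groups to sugar-free agar, and test odor choice at six hours.
6. Subtract the number choosing the other odor from the number choosing the rewarded odor, and divide by the total. Average the two reciprocal sets to make one replicate, and aim for at least ten replicates per condition.
7. Confirm that the unilluminated flies remember. Then test whether light lowers the score more in the experimental genotype than in either parental control.

A selective drop means that activating these neurons reduces memory expression, although it does not establish erasure. If nothing changes, check expression, retinal feeding and light intensity as you normally would. There is no reason to rebuild your LED setup around vials.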